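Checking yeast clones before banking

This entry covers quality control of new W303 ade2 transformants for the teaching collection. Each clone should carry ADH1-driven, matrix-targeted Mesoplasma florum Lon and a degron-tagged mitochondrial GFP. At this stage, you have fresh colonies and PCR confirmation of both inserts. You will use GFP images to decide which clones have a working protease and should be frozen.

Dim mitochondria arise in these clones only after adenine runs low and growth slows. Screening log-phase or adenine-rich cultures would therefore reject good clones.

1. Inoculate synthetic glucose medium containing 19 mg/L adenine. Add no extra, because 50 mg/L blocks degradation.
2. Shake at 30°C for 16–18 hours without back-dilution, so that the cells exhaust their supply.
3. Look for reddening, which indicates depletion.
4. Image beside equally aged protease-free and degron-free controls, since starvation can brighten undegraded GFP.
5. Bank clones in which most cells have dimmed, as this indicates an active protease.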